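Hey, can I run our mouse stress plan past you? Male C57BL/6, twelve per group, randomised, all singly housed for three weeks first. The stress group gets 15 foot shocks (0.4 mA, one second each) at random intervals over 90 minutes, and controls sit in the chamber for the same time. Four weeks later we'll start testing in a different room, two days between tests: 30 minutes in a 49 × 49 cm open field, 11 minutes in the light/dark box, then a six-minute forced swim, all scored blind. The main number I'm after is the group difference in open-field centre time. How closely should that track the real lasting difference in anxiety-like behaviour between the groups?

Centre time records where a mouse spends the session, so it responds to both avoidance of exposed space and willingness to move. If shocks left anxiety unchanged but impaired movement, mice might linger by the walls and appear anxious. That would require a substantial motor deficit, which fifteen seconds in total at 0.4 mA is very unlikely to leave four weeks later. Moderately slower walking need not change the proportion of time spent centrally, and any persistent freezing or reduced exploration is more plausibly part of the defensive response. Total distance and the fraction travelled centrally will help show whether avoidance is selective.

Habituation over 30 minutes could dilute a difference confined to the opening minutes, which five-minute bins would reveal. The longer session also samples more centre visits, so it is a reasonable choice. Housing and chamber exposure are matched, the different room limits contextual reminders, and the open field comes first, so later tests cannot affect it.

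The centre-time difference should therefore track the lasting difference in anxiety-like behaviour reasonably well, with no major systematic distortion expected. A real increase should appear as less centre time in shocked mice, ideally supported by less time in the light compartment. Precision is the main limit, since twelve per group gives a standard error of roughly 0.4 within-group standard deviations and could miss a modest effect.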